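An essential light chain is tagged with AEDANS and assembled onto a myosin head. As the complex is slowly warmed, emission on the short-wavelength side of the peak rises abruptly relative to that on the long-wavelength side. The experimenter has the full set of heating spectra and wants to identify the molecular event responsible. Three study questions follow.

1. What would a quick verdict of "burial in aggregates" get wrong?

It assumes that release must shift emission to the red. The free light chain can actually be bluer than the bound one.

2. Which measurements should come first?

Compare free and bound labelled chain before heating, in the same buffer. Then heat the free chain alone.

3. How should the outcome be read?

A bluer free chain with no step of its own points to probable release as the regulatory domain melts. Matching spectra mean that release alone cannot account for the change.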